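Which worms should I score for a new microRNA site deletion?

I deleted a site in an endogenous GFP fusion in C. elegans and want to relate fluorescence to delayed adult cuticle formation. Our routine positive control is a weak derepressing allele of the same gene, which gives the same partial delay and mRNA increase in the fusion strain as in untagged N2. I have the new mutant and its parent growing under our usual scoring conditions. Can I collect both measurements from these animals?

You can take both measurements from the fusion lines.

The time to rebuild an edit in untagged worms is when the only support for a fusion is normal appearance, normal abundance or agreement in a very severe genotype. All of those can be true of a slightly weakened protein whose overexpression stays below the threshold for a defect.

Your positive control settles that concern. It is a moderate allele of the same gene, scored for the same trait, and it behaves alike with and without GFP. A partial delay is just where reduced activity should have become apparent.

Go ahead with synchronized cultures of the new mutant, its tagged parent and the tagged positive control. Image the same cell type at the same stage, subtract background, and divide mutant fluorescence by parental fluorescence. Grade the cuticle delay blind to genotype. If the mutant is brighter but develops on time, report derepression without a detectable delay under those conditions. Calling the site dispensable would also require removing a parallel repressor and comparing against that mutant alone.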